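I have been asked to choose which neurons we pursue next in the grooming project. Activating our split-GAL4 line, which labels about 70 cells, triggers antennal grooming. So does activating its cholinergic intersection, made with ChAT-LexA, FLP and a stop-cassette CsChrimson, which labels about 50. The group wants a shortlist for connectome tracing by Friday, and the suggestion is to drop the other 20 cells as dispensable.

Do I know that there are 20 other cells? That subtraction places all 50 inside the 70, but the counts come from different genotypes and reporters. If the intersection reaches outside the parent pattern, more parent cells are untested than we think, and outside cells could be driving its grooming. I could shortlist the wrong neurons.

I will count the parent and all three transmitter intersections under matched conditions. A sum exceeding the parent beyond counting error means overlap or outside cells, although a matching sum would not prove nesting. GABA staining of the intersections will help assess overlap. I also need to compare positions, projections and brightness, and check controls lacking FLP or one hemidriver.

The deciding measurement must come from single specimens. ChAT in situ hybridisation in parent brains will identify its cholinergic members. To identify cells the intersection misses, I need both labels in one brain, scoring only parent-labelled cells.

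For Friday, I will drop nobody. I will list the counts separately and attribute grooming to "the ChAT-LexA intersection", noting that outside cells may contribute.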